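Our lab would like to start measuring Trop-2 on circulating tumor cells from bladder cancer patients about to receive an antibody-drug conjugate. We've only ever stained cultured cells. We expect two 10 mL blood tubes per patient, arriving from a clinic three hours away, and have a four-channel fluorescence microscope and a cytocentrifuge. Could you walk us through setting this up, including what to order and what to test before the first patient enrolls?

I'd use fixative tubes, red cell lysis, CD45 depletion and cytospins, which preserves EpCAM-low cells. Parsortix is a good alternative if you can borrow one.

Order CellSave or Streck tubes, lysis buffer, CD45 beads and magnet, coated slides, funnels, paraformaldehyde, Triton, DAPI, pan-cytokeratin-488, extracellular Trop-2-555 and CD45-647. Ideally, match the Trop-2 clone to the drug's binding site, since a negative stain for another epitope, such as the cytoplasmic tail, doesn't rule out drug binding.

Ship at room temperature and process within 24 hours. Fix cytospins in 2% paraformaldehyde for 10 minutes, permeabilize in 0.1% Triton, block and stain. Score Trop-2 at fixed exposure in nucleated, cytokeratin-positive, CD45-negative cells.

Before enrollment, titrate antibodies on Trop-2-positive HT-1376 cells, with leukocytes as negatives. Spike 10, 50 and 200 cells into healthy blood in triplicate, aiming for consistent recovery above 50%. Include unspiked donors and a mock shipment, since fixative can impair depletion and staining. Many patients yield few cells or none, so process both tubes.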